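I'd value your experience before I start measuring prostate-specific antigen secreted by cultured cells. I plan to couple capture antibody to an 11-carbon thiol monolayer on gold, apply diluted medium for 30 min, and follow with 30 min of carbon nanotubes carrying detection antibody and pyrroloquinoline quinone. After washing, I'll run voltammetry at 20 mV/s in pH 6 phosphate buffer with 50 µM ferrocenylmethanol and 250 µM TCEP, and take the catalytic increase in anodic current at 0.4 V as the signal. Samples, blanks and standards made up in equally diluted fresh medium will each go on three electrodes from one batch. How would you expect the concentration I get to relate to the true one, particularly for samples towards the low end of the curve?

I'll start with the PSA as it leaves the cells. Most should stay in the medium, but if that contains serum, enzymatically active PSA can be trapped by alpha-2-macroglobulin and hidden from the antibodies. Much of the PSA from cultured cells is precursor or otherwise inactive, so I wouldn't expect this to dominate, although the assay strictly measures antibody-accessible PSA. On the electrode, 30 minutes captures only some of it, and only some of that acquires a nanotube and survives washing. The standards lose similar fractions in nearly the same matrix, so those losses calibrate out.

Next I follow the electrons. They should pass from TCEP to the quinone, then to oxidised ferrocenylmethanol, and finally to the gold. The monolayer slows that last step, but equally for standards. Could TCEP reduce the oxidised mediator directly and bypass the label? With a fivefold excess and several seconds spent at oxidising potentials, a rate constant of roughly a thousand per molar per second would give appreciable recycling. However, TCEP is a nucleophilic two-electron reductant that reacts readily with quinones and sluggishly with mild one-electron oxidants such as ferrocenium, so I expect little bypass. Whatever occurs also appears in the blanks and standards. It would have to vary between electrodes by as much as the lowest signals to spoil them.

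Nanotubes that stick without antigen would also give current, but the medium blanks receive the same label and washes. I expect this mainly to set the detection limit.

I would therefore expect your dilution-corrected result to track the true immunoreactive concentration, with no substantial systematic bias at the low end. Relative scatter will grow as the signal approaches the blank, so I would quantify only above roughly ten blank standard deviations and rerun weaker samples at a lower dilution with matching standards.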